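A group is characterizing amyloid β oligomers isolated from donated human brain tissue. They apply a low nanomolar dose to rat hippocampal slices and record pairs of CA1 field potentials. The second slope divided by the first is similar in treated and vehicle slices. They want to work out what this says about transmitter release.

Concluding that release is unaffected would mistake a product for one of its factors. Approximate each response as R = k × m × a, where m is vesicles released, a is the fraction of AMPA receptors available, and k is a constant. The paired-pulse ratio is then

R₂/R₁ = (m₂/m₁) × (a₂/a₁).

Raising release probability lowers m₂/m₁. If the first pulse desensitizes receptors, a₂/a₁ is below one. If oligomers desensitize susceptible receptors beforehand, a₂/a₁ moves toward one, and the two changes can cancel.

The main test must therefore eliminate a. Compare FM1-43 unloading or pHluorin signals between groups, and favor that result if the ratio disagrees. Use your actual dose, since low doses can enhance release and higher ones can depress it.

A secondary test holds a near one by blocking desensitization with 100 µM cyclothiazide in both groups. A smaller ratio with a larger first response then supports enhanced release.

The cancellation account is unreplicated, and laboratories disagree about whether desensitization normally reduces the ratio. Cyclothiazide can also alter release, so measure its effect in your rat tissue against time-matched slices lacking it.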